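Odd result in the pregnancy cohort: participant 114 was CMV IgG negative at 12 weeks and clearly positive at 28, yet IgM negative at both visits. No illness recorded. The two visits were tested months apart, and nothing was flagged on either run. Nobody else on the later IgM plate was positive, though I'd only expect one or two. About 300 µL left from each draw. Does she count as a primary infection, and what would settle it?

Count her as a probable primary infection, pending confirmation. Most are silent, and IgM can come and go within 16 weeks. If yours is a capture ELISA, treat that plate's negatives as unverified unless a CMV IgM serum read positive on it. Some kits use surrogate controls, such as biotinylated IgM, that pass even when the antigen or detection antibody fails.

Retest both draws side by side for IgG and IgM, including an independent, weakly positive CMV IgM serum, and measure IgG avidity at 28 weeks. Manual ELISAs should need under 100 µL per draw. Reproducible seroconversion with low or intermediate avidity confirms it, whatever the IgM shows. If both are IgG positive, the first result was probably false, and you need avidity on that draw too.

High avidity could reflect early infection, but check for a sample swap or recent immunoglobulin or transfusion. Stored booking serum and a fresh draw would help resolve that.

Tell her obstetric team now, since the baby needs urine or saliva CMV PCR within 21 days of birth.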